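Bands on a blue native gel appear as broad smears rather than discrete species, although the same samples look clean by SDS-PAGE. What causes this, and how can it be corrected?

The usual cause is poor solubilization, which SDS-PAGE hides because it dissolves aggregates and separates subunits. Too little detergent leaves streaks from the well, while too much breaks complexes up and smears them downward. Titrate dodecyl maltoside at 1 to 3 g per g protein, or digitonin at 2 to 8, then spin at 20,000 g for 20 to 30 minutes at 4 °C and load only the supernatant.

Salt and overloading come next. Keep NaCl at or below 50 mM, substituting 500 mM aminocaproic acid if needed, and try half the load. Viscous samples usually contain DNA and need a nuclease. For samples in detergent, add Coomassie G-250 just before loading, at about a quarter of the detergent concentration.

Heat also broadens bands, so use fresh, cold buffers and hold at 100 V until the sample enters the gel. Avoid refreezing solubilized material.

One gel can separate these possibilities: run the detergent series beside a desalted sample, a half load and a native marker. A smeared marker implicates the gel, buffers or run, while a sharp one points to the sample.

If nothing helps, the complex may be heterogeneous, as glycoproteins often are, or sensitive to the dye. Try high resolution clear native PAGE or size exclusion chromatography.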